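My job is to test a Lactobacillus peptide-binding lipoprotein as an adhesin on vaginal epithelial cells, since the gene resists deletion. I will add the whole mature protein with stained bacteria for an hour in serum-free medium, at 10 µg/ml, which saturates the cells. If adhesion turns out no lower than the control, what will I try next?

Too little protein would be the usual guess, but the cells are already saturated.

What are they saturated with, though? My decoy includes every part of the original, possibly including one that sticks to the particle I want to exclude. Covering a surface with something that catches that particle supplies fresh landing sites. Lactobacilli could be docking on my added protein, inflating the count and making a real adhesin look irrelevant.

Full-length adhesins can bridge strongly enough to lift adhesion tenfold or more, so I won't increase the dose. I'll measure binding of tagged protein to bacteria and epithelial cells separately by flow cytometry, against antibody-only controls. If it binds both, I'll remove the N-terminal region and confirm that the remaining domain binds cells but leaves bacteria at background. That fragment becomes my competitor, at 0.1–10 µg/ml, with full-length and irrelevant proteins in neighbouring wells.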